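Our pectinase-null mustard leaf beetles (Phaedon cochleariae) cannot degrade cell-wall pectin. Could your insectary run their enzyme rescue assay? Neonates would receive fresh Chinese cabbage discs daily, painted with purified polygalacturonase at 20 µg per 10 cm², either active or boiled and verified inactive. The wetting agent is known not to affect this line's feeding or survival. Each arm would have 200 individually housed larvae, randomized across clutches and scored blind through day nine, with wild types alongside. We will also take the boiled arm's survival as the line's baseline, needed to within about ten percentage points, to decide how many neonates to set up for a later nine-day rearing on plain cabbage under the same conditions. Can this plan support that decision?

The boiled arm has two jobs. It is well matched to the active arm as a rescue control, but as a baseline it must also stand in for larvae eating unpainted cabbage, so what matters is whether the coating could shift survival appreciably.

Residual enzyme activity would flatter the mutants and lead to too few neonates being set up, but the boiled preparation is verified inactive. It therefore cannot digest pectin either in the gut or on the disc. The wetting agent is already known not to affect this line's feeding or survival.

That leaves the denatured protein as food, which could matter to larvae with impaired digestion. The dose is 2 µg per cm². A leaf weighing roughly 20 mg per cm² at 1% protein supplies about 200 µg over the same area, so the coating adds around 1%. What counts, however, is the coating's share of what the larvae actually absorb. Without pectinase they may release little from intact leaf cells, whereas protein lying on the disc reaches their gut proteases directly. Boiling removes the enzyme's activity and leaves its amino acids. For hatchlings barely meeting their needs, a small daily ration might decide who reaches day nine.

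That argument makes a benefit conceivable, but no estimate from the stated facts could establish it. It has been observed experimentally that such larvae tend to survive noticeably better with this much inactive protein, though less well than with active enzyme. The record is thin and nourishment is only the presumed cause, so there is no dependable correction to subtract. The gap may well be larger than ten points, in the direction that would leave the later rearing short of larvae.

The plan therefore needs one addition before it can support the decision. Allocate another 200 mutants from the same clutches to unpainted cabbage, handled and scored alongside the existing arms. Any excess survival on boiled enzyme will then be visible, and the rescue comparison stays intact. Size the later rearing by dividing the number of day-nine larvae required by the fraction surviving on unpainted cabbage.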